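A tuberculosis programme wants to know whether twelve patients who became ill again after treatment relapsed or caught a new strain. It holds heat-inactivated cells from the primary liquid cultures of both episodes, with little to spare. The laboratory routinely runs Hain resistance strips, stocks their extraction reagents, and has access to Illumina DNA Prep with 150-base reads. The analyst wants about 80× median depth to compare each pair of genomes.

Distinguishing relapse from reinfection requires counting differences at positions covered in both genomes. Coverage requires a good library, which requires DNA that can be tagmented. Extraction is therefore the first decision.

The strip kit, GenoLyse, uses alkali, which separates strands. Because tagmentation needs double strands, one might discard it for a day of CTAB work. Yet enough usable DNA evidently survives or re-forms that purified extracts can sequence comparably. Pilot this route on spare cultures first.

1. Wash inactivated cells in saline and treat them with DNase to reduce foreign DNA. Remove or inactivate the enzyme before lysis.
2. Follow the GenoLyse instructions, extending the 95°C incubation to ten minutes. Spin at 21,000 × g for ten minutes.
3. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Leave it at −20°C for an hour.
4. Spin for ten minutes at 4°C, wash with 70% ethanol, dry, and dissolve in 20 µL of water.
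5. Clean with an equal volume of AMPure XP beads.
6. Screen by PCR for a roughly 600 bp mycobacterial target. Yield alone misleads, as Xpert buffer can give abundant measured DNA but no usable library.
7. Prepare libraries and check concentration and fragment size, since even PCR-positive extracts occasionally fail.

Each mapped read contributes at most its own length, so mean depth cannot exceed reads × read length × mapped fraction ÷ 4.4 million. Four million reads at 80% mapping give a ceiling of 109×. After losses, expect a median near 20× per million reads, so start with four to five million per culture.

Support for this route is thin and does not establish variant-calling accuracy. Compare mapping, depth and calls against CTAB on individual cultures, including low-yield ones. Then compare the patient pairs, treating uncovered positions as unknown. Near-identical genomes favour relapse, while distant ones favour reinfection.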